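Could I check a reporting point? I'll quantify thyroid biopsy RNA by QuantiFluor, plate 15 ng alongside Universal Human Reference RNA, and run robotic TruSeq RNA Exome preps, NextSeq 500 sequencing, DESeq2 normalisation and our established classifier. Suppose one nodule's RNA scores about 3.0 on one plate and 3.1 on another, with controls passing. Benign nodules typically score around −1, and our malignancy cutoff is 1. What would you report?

The two scores differ by about 0.1, and both sit about 2 units above the cutoff and 4 above a typical benign nodule. The margin is therefore roughly twenty times the difference between plates.

Could a quantitation or pipetting error have changed the input enough to matter? With fluorescent quantitation and robotic handling, I'd expect errors of roughly 10 to 20%, so perhaps 12 to 18 ng going in. That changes the amount of every transcript together, leaving their proportions much the same, and DESeq2 normalisation takes out differences in sequencing depth. To distort the profile, input would have to fall far enough that the library lost complexity and classifier genes began dropping out. I'd expect that to give noisy scores, whereas yours agree closely across two plates, with controls passing on both. It would also have to move a benign profile by at least 2 units, by almost exactly the same amount twice. Ordinary input variation won't plausibly do that, so I see no reason to run it again.

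I'd report the nodule as classifier-positive, suspicious for malignancy, with concordant scores of 3.0 and 3.1 against a cutoff of 1 and passing controls on both plates.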